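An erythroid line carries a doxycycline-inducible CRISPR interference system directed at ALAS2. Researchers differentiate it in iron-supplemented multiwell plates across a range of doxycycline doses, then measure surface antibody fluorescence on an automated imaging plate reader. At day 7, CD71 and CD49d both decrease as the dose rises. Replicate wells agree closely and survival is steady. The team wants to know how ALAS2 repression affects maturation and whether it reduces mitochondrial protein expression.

**Does the smooth dose response show that repression promotes maturation?**

No. Stronger repression also means a greater disturbance of heme and iron, which may pull down both markers in cells that remain immature. CD49d is therefore no independent witness, and changing instruments or adding wells preserves the bias.

**How can the team find the true direction?**

They should prepare May-Grünwald-Giemsa cytospins at each dose and tally stages blind, from proerythroblast to orthochromatic, mainly by cell size and chromatin condensation. They should repeat this with 1 mM 5-aminolevulinic acid present during differentiation, adding a heme assay and Prussian blue staining. Fewer late forms under repression would indicate impaired maturation. Recovery of heme and late forms, with fewer ring sideroblasts, would tie it to heme deficiency. The reversal has little documentation across cell systems, so they must check it here and report any disagreement.

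**How should they control the protein comparison for stage?**

They should collect uninduced wells earlier, at a morphology no more advanced than that of the repressed cells, and avoid selecting by either marker. Delay alone is unlikely to explain a deficit that survives this comparison.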